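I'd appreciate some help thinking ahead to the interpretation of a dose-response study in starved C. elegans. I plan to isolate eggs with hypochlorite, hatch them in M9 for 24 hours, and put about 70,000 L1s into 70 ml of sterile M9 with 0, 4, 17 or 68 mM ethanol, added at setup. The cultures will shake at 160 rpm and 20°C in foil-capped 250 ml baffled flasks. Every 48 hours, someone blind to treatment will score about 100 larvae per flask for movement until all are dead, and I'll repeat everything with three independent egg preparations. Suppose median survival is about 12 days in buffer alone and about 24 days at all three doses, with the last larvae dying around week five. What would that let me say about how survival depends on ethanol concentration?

Let's follow the ethanol, since we add it once and then wait five weeks. Our lowest dose supplies 280 µmol, or about 13 mg, per flask. It can stay dissolved, escape as vapour, or enter the larvae and become acetate, biomass and carbon dioxide.

Could the larvae use it all? Together they contain roughly a milligram of dry matter or less, and a fraction of that sustains them for 12 days in buffer. Even allowing several times that fuel use, we would expect them to consume only a few milligrams, leaving a surplus at 4 mM and a huge one at higher doses.

Could it evaporate? Foil is not airtight, and sampling exchanges the headspace, but dilute ethanol strongly favours water at 20°C. Each full headspace exchange removes only about 0.05% of it. We might lose tens of percent over the run, but evaporation takes a similar fraction from every dose, preserving their spread. To erase the dose differences, losses would have to empty even the 68 mM flasks early. If supply were limiting, we would instead expect seventeen times more ethanol to buy extra time, and it buys none.

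We could therefore say that ethanol roughly doubles median survival, with the benefit already at its plateau by a starting concentration of 4 mM and no further gain or net harm up to 68 mM. Any rising part of the curve lies below 4 mM, so locating it would take lower doses, such as 0.03, 0.1, 0.3 and 1 mM, where depletion would deserve checking.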